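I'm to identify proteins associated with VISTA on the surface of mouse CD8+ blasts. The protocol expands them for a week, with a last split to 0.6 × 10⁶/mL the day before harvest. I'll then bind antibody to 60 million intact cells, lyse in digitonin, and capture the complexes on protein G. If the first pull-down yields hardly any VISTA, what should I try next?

The culture is designed to maximize cell number, whereas what I need is the amount of one molecule. Those needn't rise together. Conditions that favor multiplication can leave each cell with very little of a particular protein, and no improvement in purification recovers what the starting material lacks.

My bait has to be on the surface at harvest. If the last split removes it, I could spend weeks changing detergents or growing more flasks, and finally decide that activated cells are a poor source.

They can actually express VISTA for over two weeks. But reseeding below about 3 × 10⁶/mL removes it from the surface within a day, while dense cultures hold it for 72 hours or more. No one knows why.

So I'd change the culture first, reseeding at no less than 3 × 10⁶ live cells/mL at every split. For 60 million cells, that means at most 20 mL, over roughly 30 cm² in case contact matters, with partial medium changes. This scale is extrapolated from 96-well plates, so I'd check viability and stain an aliquot for VISTA before committing the harvest to another pull-down.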